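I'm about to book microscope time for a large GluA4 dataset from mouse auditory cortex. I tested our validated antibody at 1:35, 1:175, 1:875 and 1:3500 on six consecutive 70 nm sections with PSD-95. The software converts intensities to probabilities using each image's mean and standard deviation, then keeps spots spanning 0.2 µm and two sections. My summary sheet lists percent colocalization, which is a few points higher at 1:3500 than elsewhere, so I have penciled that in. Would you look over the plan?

What catches my eye is that your sheet holds only a ratio, obtained from normalized, size-filtered images. Under those conditions, a good antibody's percent colocalization tends to barely move over a hundredfold dilution, because puncta drop out everywhere at about the same rate. Your 1:3500 stain could be finding between half and an eighth of the synapses seen at 1:35.

Before booking, do the following.

1. Recover the number of GluA4–PSD-95 detections in every stack, using one visually checked probability cutoff throughout. Start at 0.9.
2. Divide each count by its volume, which is the imaged area times 0.42 µm, and plot this density against dilution.
3. Use the greatest dilution that keeps density near its best value. I would expect 1:35 or 1:175. A few extra points of colocalization cannot justify losing synapses.
4. Check that density is not far above 1 per µm³, which would suggest nonspecific binding.
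5. Repeat the leading conditions on fresh ribbons, since the evidence for this behavior is modest.

Keep percent colocalization as your main criterion if you later compare this antibody with another against GluA4.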